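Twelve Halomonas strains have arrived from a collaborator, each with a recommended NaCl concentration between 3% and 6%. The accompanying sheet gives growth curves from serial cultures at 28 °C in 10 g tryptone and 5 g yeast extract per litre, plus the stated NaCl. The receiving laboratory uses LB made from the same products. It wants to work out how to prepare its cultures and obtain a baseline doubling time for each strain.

The usual approach is to copy each recommended NaCl concentration, and its flaw is that the number belongs to a strain and a base medium together. A value obtained in Marine Broth can be too low in LB. When making that move, it is better to start at 8% NaCl, with 2% as the fallback, before suspecting missing minerals.

Here, however, the recommendations came from 10 g tryptone and 5 g yeast extract per litre, which is already the LB base. The medium is not changing, so use the listed concentrations.

The recipe follows from the units. A concentration of c% by weight per volume is 10c grams per litre. If a premix supplies p grams of NaCl per litre, add 10c − p. A 4% medium made from a premix containing 10 g therefore needs another 30 g.

The calculation follows from how turbidity develops. A reading is the background of the medium plus a signal, X, that is roughly proportional to biomass in dilute cultures. During exponential growth, dX/dt = μX. Integrating gives ln X = ln X₀ + μt, so μ is the slope on a logarithmic plot, and X doubles in ln(2)/μ.

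1. Revive each strain at 28 °C in LB at its listed salt level, allowing up to 14 days from frozen stock.
2. Dilute into replicate wells of the same medium at OD600 0.05.
3. Include a sterile blank for each salt level, and subtract it to obtain X.
4. Read until stationary phase, typically two to six days.
5. Fit ln X against time over at least two hours of exponential growth, and convert the slope to a doubling time.
6. Compare the curves with the collaborator's, and report each doubling time with its base medium, NaCl concentration and temperature.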